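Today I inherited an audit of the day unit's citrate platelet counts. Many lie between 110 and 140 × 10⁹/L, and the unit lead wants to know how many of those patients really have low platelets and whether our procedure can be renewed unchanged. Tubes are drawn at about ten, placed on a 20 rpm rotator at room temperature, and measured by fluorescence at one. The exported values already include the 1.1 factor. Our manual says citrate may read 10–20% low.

Before counting anyone as low, I have to account for the rotator. The manual's allowance suits a tube that has stood still. Three hours of gentle rotation produces enough clumping to double the loss to about 30%, and neither our counting channel nor the dilution factor undoes it.

First, I will verify anticoagulant, delay, agitation and counting mode for each record. For rotated citrate, I expect to lose roughly a tenth by 15 minutes, a sixth by one hour, a quarter by two hours and 30% by three.

Second, since dilution is already covered, I will divide each value by (1 − fractional loss). At three hours, 110 / 0.70 is about 157 and 140 / 0.70 is 200. Most of this group is probably normal, especially as fresh citrate can sit somewhat below EDTA.

Third, I will list measured values beside estimates marked as approximate. Individual losses vary too much to clear anyone by arithmetic, so classification needs a fresh, promptly counted sample. Old smear reports may have ignored small aggregates.

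Fourth, the procedure must change. EDTA barely shifts with rotation and should be the default unless it causes clumping in that patient. Otherwise, we should count citrate immediately or use magnesium sulfate for unavoidable delays. Both must stay upright, with inversion only at collection and before analysis, because magnesium sulfate also loses around a third after three rotated hours.

Finally, these allowances are not established across analyzers, temperatures or transport conditions, or for people with EDTA-dependent clumping. I will count paired rotated and still tubes in duplicate at baseline, 15 minutes and hourly, calculating 100 × (later − baseline) / baseline for each. A holding time passes only if the confidence interval for the typical change fits inside our allowable bias, say ±4.5%. I will judge each observed time point, because a line through the origin would hide citrate's steep early fall.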